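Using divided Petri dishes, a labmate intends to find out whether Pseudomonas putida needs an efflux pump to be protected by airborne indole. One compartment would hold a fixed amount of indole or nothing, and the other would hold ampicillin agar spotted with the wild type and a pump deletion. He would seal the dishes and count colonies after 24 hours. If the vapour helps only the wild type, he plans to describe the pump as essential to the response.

The natural first move after such a result is to repeat the same dishes, but that only confirms what happens at one exposure. Indole vapour does protect P. putida. In its relative P. aeruginosa, however, efflux mutants on ampicillin agar lose protection at one indole concentration and keep it at another, needing less than their parent. Whether that carries over to his strain is an open question, but if it does, he would call a dispensable pump essential.

My review asks for a check at known concentrations. He should choose ampicillin doses that reduce both strains' counts sharply and similarly, then spot dilutions on agar containing 0, 0.25, 1 and 2 mM indole, with and without ampicillin. Each concentration must be enclosed separately. Protection means that the ratio of antibiotic to antibiotic-free colonies reproducibly beats the ratio without indole.

For the airborne claim, the first thing to try afterwards is smaller and larger indole loads with the same controls. If any exposure protects the deletion, he should strike "essential."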